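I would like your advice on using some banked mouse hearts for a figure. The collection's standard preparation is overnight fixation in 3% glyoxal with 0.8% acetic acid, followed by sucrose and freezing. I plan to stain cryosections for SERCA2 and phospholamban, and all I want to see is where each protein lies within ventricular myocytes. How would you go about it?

How much a fixative costs in contrast depends on the protein being stained. The bank's mixture is a poor choice for N-cadherin in mouse heart, where the acid can shrink signal-to-noise severalfold. It also hurts connexin-43 and automated scoring of sarcomere organization. For those jobs I would want hearts fixed in plain 3% glyoxal in PBS.

Your figure needs only SERCA2 and phospholamban. Each keeps roughly four fifths of its signal-to-noise with the acid present, and each still does better than with overnight paraformaldehyde. That is enough to see where they lie.

Cut your sections as usual. For permeabilization, you can give them one hour in 0.5% Triton X-100 and 0.2% Tween-20 in PBS. Then block and apply your antibodies, including the customary slide without primary antibody to show the background. Set the exposure so that neither channel saturates, and photograph myocytes that run along the plane of the section.

There is no need to collect new animals, so request the banked hearts and start staining.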